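A biochemist would naturally assume that artificial vesicles suitable for HOPS, a yeast complex that links membranes, would also suit its relative CORVET. Yet sound CORVET can look dead on them. Besides the right background lipids, it needs five to ten times more of the signalling lipid PI3P.

Similarly, stripes of a guidance protein can repel one population of embryonic neurons while a second lies evenly scattered, apparently oblivious. With fivefold more protein, the second gathers on the stripes. In both cases a borrowed dose disguises a higher requirement as an inability.

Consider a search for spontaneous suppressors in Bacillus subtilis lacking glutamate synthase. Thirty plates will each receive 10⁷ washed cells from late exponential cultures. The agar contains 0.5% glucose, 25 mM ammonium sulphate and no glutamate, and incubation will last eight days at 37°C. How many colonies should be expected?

This dose is borrowed too, and may lie below what a different responder requires. The native pathway, like HOPS or the repelled neurons, manages on little. The available substitute, aspartase running backwards, is less efficient. Probably for that reason, expect few colonies or none, which would wrongly suggest that a bypass takes several rare mutations.

Suppressors appear readily once the substrate is far above the standard level. Include plates with 134 mM ammonium sulphate from the outset, with and without 74 mM urea, keeping the inoculum and incubation unchanged. Expect most colonies with both additions, the earliest at about day three.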